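Dear student,

The steps that make molecules detectable can also make new versions of them, which we then mistake for the real thing.

When DNA fragments excised during repair are sequenced, some polymerases copy fragments that lack an adapter, probably by priming on similar bases inside them. Software trims those bases away, and the shortened reads suggest cuts that the cell never made.

Or take a dye meant for a protein's single cysteine. If that site is blocked, a long incubation decorates amines instead, and the wrong conjugate passes for the intended probe. The mechanisms differ, but each step has an outcome that its user didn't allow for.

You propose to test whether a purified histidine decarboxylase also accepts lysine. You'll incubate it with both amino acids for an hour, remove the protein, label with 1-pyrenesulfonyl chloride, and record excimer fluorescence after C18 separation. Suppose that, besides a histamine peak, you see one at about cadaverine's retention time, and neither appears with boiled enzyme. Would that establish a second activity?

Your evidence would also have passed through a reaction capable of adding forms of its own. Labelling corresponds to the amplification or dye incubation, and a second histamine derivative to the false cut. You could credit the enzyme with making cadaverine when it made only histamine. The boiled control can't help, since it lacks histamine too. But where false reads are discarded, your extra peaks belong in the total.

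Histamine carrying its full two labels shows excimer fluorescence and can run as three distant peaks of equal mass, probably in part through ring tautomerism. Linear amines such as cadaverine run as one, and histamine's last comes just after it. Please label each amine separately, inspect the full gradient against a blank, and bring that pair to a resolution of at least 1.5. Sum all confirmed histamine peaks in standards and incubations, and consider a second activity only if a distinct cadaverine peak remains.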